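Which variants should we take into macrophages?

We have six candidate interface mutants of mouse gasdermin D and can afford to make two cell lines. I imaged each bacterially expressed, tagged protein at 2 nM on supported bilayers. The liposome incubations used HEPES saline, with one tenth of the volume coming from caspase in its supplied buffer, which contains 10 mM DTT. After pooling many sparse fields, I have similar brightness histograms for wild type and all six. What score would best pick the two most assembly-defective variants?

Your caspase brings 10 mM ÷ 10 = 1 mM DTT into every incubation. That can markedly suppress membrane association of nanomolar gasdermin D, including your wild-type reference. Any score would rank only the leftovers, and defective protein may wash away without ever appearing as monomers.

Before choosing, exchange the caspase into reductant-free HEPES saline and check the gasdermin stocks for carryover too. Repeat the one-hour incubations at 2 nM with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2. Include uncleaved wild type and cleaved wild type with 1 mM DTT. Not every laboratory sees the suppression, so verify it with that last sample.

Compare dilution-corrected spots per area first. Then obtain sizes from Gaussians at integer multiples of monomer brightness, corrected for nonfluorescent tags. Shortlist variants on each measure separately and confirm by liposome leakage, since normal density can conceal stalled assembly.

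Also compare S-acylation, which can occur in bacteria. Block with N-ethylmaleimide, treat with or without hydroxylamine, capture thiols and blot, using C192A as a control.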